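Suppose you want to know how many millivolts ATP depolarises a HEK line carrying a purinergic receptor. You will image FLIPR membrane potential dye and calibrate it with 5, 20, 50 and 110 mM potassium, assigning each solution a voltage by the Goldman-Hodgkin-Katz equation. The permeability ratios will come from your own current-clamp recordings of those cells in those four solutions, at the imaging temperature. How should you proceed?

Use Goldman-Hodgkin-Katz just as you planned. A dye calibration goes wrong when the voltage span assigned to the standards differs from the span the cells really cover. That can happen when people lift permeabilities from a paper about someone else's cells, and in some HEK cultures it costs them a third to a half of every voltage change.

Now look at where our ratios come from. We will put an electrode on these very cells and wash on these very solutions. The equation is summarising measured voltages, including whatever sodium and chloride contribute. Swapping it for a potassium-only Nernst calculation would replace that information with an assumption.

So fit the ratios to the recordings, and calculate each solution's voltage change from the 5 mM baseline. Subtract the background from your images and divide each plateau by its baseline to get F/F0. Plot ln(F/F0) against the voltage change, and call the slope b, in units of inverse millivolts. Then divide ln(F/F0) for the ATP response by b, and report that as your depolarisation.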